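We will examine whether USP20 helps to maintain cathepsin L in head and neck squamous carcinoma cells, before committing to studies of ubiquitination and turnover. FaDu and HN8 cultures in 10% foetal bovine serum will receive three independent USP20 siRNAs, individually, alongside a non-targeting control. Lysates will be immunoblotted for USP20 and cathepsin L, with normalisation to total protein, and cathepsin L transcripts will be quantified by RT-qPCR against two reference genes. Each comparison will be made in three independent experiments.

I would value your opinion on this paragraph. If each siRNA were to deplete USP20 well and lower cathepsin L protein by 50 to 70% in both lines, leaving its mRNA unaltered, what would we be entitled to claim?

An siRNA directs cleavage of its complementary transcript, but it can also dampen other transcripts through partial matches, chiefly to its short seed region. Those unintended targets depend on sequence, so independent siRNAs share their intended target while having largely different side effects.

Could the fall in cathepsin L nevertheless be off-target? Three unrelated sequences, delivered separately, would each have to hit cathepsin L or one of its regulators by accident, to a similar degree, in both lines. That is very unlikely. The general effects of transfection are shared by the non-targeting control, so loss of USP20 is the convincing explanation.

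The measurements also suit the question. A reduction of 50 to 70% across three experiments is well within what immunoblotting can resolve, total protein is a sound basis for normalisation, and two reference genes make the unchanged mRNA credible.

You would be entitled to claim that USP20 helps to maintain cathepsin L protein in FaDu and HN8 cells, acting at a post-transcriptional level. Suitable wording would be: “Depletion of USP20 with each of three independent siRNAs reduced cellular cathepsin L protein by 50 to 70% in both lines without altering its mRNA.” Whether USP20 slows degradation, and whether it deubiquitinates cathepsin L directly, are the questions for your next stage. The paragraph is sound as written, and this result would justify proceeding to the ubiquitination and turnover studies.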